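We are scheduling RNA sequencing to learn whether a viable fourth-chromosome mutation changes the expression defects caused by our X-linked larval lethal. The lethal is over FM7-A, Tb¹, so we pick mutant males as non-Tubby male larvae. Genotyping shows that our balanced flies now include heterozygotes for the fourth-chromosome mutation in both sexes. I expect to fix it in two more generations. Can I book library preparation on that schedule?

Your balancer males survive only because an unmarked fourth chromosome supplies their X tip and rDNA, since FM7-A is an X;4 translocation. Making your mutation homozygous removes that chromosome and kills them, so the stock will never become fixed. Mendelian estimates of larval yield are also unreliable.

Postpone the booking. Rebalance over fluorescent FM7c, then make the mutation homozygous and collect nonfluorescent male larvae. Rebuild the controls with known fourths too, because hidden extra X-tip copies could distort expression comparisons. Book once genotyping confirms homozygous balancer fathers.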